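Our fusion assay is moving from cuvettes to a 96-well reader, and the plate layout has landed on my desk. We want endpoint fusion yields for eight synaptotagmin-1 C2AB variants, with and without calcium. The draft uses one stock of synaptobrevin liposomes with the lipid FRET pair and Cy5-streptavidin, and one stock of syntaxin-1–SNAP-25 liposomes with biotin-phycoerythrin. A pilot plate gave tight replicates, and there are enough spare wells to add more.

I should spend the spare wells on the opposite labeling orientation for every variant. Extra replicates would only sharpen a number that may depend heavily on probe placement. That dependence arises in the liposome reaction, so changing instruments will not remove it, and neither will blocking leakage.

This means ordering material for four stocks. In the added pair, the FRET lipids and Cy5-streptavidin go with syntaxin-1–SNAP-25, while biotin-phycoerythrin goes with synaptobrevin. Counterpart stocks must be alike in diameter, incorporated protein, lipid concentration and spectra before and after detergent. Each condition gets neighboring wells for the two orientations, with 5 µM unlabeled streptavidin. Each orientation also gets its own content calibration wells, containing detergent and no competitor. Later plates will use independently made stocks.

I cannot check wild type alone and rescale the variants, because there is no general correction factor. My table will list both orientations for both readouts. Wherever they disagree beyond stock-to-stock variation, I will leave the yield blank instead of averaging. Where they agree, I can proceed to calibration.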